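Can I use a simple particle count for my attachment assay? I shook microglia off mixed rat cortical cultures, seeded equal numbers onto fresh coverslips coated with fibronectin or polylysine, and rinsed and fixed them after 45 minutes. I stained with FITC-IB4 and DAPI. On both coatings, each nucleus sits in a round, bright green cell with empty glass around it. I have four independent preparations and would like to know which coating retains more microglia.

Every nucleus on your coverslips already belongs to a bright, round cell surrounded by empty glass, so your IB4 count should work well.

Lectin counts can go wrong when ramified microglia lie in an astrocyte layer. Those cells may stain too faintly to separate from the background, and totals then need Iba1 or CD11b. Your cells came from a mixed culture, but the astrocyte layer stayed in the flask. DAPI also shows that neither coating carries a dim population for the lectin to overlook. Go ahead in the usual way.

1. Code the coverslips so that you do not know the coating while analyzing them. Compare coverslips from the same preparation that were stained together.
2. Take at least ten fields from each at random stage positions, without looking for attractive patches of green. Keep the objective, illumination, and exposure the same throughout.
3. Count a few images from each coating by hand. Use them to choose an intensity threshold and a size range that accept whole cells and reject debris.
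4. Lock those settings and process all the images. Apply one rule to cells on the border, such as including the top and left edges and excluding the other two.
5. Inspect the outlines over the DAPI images. Where touching cells have merged into one particle, count their nuclei, and discard any particle without a nucleus.
6. Divide the count by the area imaged to get attached cells per square millimeter. Average the coverslips to give one value per coating for each preparation.
7. Compare the coatings as four pairs, and report the mean difference with its confidence interval. Individual fields are not independent replicates.

Since you seeded equal numbers, the coating with the higher density retained more microglia, provided that you rinsed both in the same way.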